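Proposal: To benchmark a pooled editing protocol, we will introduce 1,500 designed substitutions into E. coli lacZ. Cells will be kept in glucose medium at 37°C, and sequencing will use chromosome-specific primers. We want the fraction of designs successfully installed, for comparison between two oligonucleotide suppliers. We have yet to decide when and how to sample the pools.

Review: This resembles experiments in which early presence is taken for success, although a stricter test is still ahead. An inhibitor can leave a virus bound normally to cold cells, for instance, while reducing its retention in the warm. In essential-gene libraries, defective variants similarly outstay recovery and disappear at gene-specific rates, so tolerance calls need about 15 more generations and a common plateau.

That error needs a later requirement for the variants to fail, and here there is none. Installation is itself your outcome, and cells on glucose don't need lacZ. Sample straight after recovery, sequence both suppliers' pools to equal depth, and report the designs detected as a fraction of the 1,500.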